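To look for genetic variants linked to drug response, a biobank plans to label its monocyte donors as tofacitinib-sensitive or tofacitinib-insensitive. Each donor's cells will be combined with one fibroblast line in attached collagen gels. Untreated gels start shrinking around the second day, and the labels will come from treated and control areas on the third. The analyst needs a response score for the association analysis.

Variant associations depend on the score, which reflects both the donor and the stage at which drug meets the cells. Tofacitinib given only at casting can miss contraction that addition at 24 h largely blocks, the opposite of TGF-β receptor inhibition. Dosing only at casting could therefore label sensitive donors insensitive.

Accordingly, run vehicle, 0 h and 24 h arms, adding drug to 1 µM in the existing medium. Score each donor as vehicle percent contraction minus that of the 24 h arm. Evidence across donors is sparse, so pilot several addition times before contraction begins, then fix the schedule.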